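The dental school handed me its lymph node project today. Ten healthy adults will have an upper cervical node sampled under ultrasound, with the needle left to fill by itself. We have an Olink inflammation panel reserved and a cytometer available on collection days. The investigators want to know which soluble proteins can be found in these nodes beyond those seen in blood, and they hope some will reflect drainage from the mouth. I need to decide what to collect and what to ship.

The decision that matters most is which tube goes on the plate. My instinct is to use the opening puncture, before anything has bled. But I am washing a few microliters into a milliliter, and at around a hundredfold dilution, recovering too little can hurt more than picking up blood. First passes tend to be sparse and erratic across donors. I will ship the first flush of pass two. Perhaps the initial puncture loosens tissue and frees fluid, although that explanation is untested.

For each volunteer, I need two fresh 23G needles, both going into the same node. I will rinse each four times with 1 mL of ice-cold PBS, keeping every rinse apart, and centrifuge at 400 g for five minutes. The pellets can be pooled. The supernatants go to −80°C individually, since the later rinses would only weaken the first.

Someone will object to the red tubes. I will log their color, keep them, and answer with a control: finger-prick blood taken into an identical needle, flushed with 1 mL of PBS, and processed alongside. If ten controls cost too much, I will do several. I can add 1:100 serum too. Under a single detection criterion, I will tally the proteins each aspirate has that its own control lacks. Enriched follicular helper T cells with scarce monocytes, MAIT cells, and Vδ2 T cells would further argue against much blood.

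Because the case for pass two is preliminary, I would like to run both first flushes from the earliest volunteers and compare tallies, overall signal, and donor-to-donor correlation. I would repeat that for diseased nodes, another site, another needle size, or suction. I have no basis for adding a third pass.

I must also warn the dentists that enriched proteins could be secreted locally, delivered in lymph, or released by injured cells. Linking them to the mouth requires a comparison node that drains somewhere else.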